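A treatment cannot act on what it cannot reach. Antibodies, for instance, stain cells inside nematode larvae only after the outer cuticle has been partly digested. Strains need very different digestion times, for unknown reasons, so a fixed schedule can leave some sealed and falsely blank.

A cell membrane can be just as obstructive. A reagent directed at a transporter's inner surface may barely cross it, making modification seem to have little effect on binding. Sufficient detergent reveals the full effect. In each case, the result reports how well the sample was opened.

**Exercise**

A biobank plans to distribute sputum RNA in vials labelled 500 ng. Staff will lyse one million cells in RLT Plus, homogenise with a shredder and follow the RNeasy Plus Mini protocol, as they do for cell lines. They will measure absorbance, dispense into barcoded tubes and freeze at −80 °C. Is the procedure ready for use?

**Solution**

The procedure carries an opening step over from soft cells to a mixed specimen. Wherever some components resist opening, later treatments miss their contents, and by an amount that varies between samples.

Sputum contains bacteria, whose walls correspond to the cuticle and the membrane. They probably stay intact in the buffer, shielding their DNA from the gDNA eliminator. Here poor access leaves something extra behind. The DNA absorbs ultraviolet light, so vials will hold less RNA than their labels claim.

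The procedure therefore needs changing, because shredding does not remove this problem and repeated DNase would degrade the stock. Unlike the larvae, these cells need not stay recognisable, so force can be used. Vortex them in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, then apply the supernatant to the eliminator. Before banking, test the RNA with universal bacterial primers and no reverse transcription. It should give no band, as should a no-template control.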